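EDTA is added to ribosomes to split them into their two subunits, which it does by taking up magnesium. I read today that this also loosens their RNA and frees some proteins. RPS10, a standard small-subunit marker, can end up near the top of a sucrose gradient, as though it had never belonged.

Harvesting macrophages has a similar catch. Long, warm digestion with the enzyme mixture Accutase helps lift them off plastic, but lowers staining of the surface protein CD11b, probably by cutting it. The cells seem naturally poorer in it. In both cases, preparation reaches past its target, and the loss gets attributed to the sample.

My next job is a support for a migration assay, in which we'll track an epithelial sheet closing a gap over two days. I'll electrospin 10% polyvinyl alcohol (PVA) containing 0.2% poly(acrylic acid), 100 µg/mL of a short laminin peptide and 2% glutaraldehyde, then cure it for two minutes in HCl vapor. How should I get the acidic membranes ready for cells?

Again I need to remove one thing while keeping another that is barely held. A water wash would be my EDTA or Accutase, the fibers my ribosome or cell, and the peptide my RPS10 or CD11b. The chemistry differs, but the error runs the same way. Peptide leaches from intact-looking fibers, cells clump as on plain PVA, and I'd decide that this peptide can't support a sheet.

A gentler wash is no answer, because the membranes must sit in medium afterwards anyway. The peptide needs securing first. Neither reading could have told me how: an initial soak in strong base retains it without separate coupling, by an unknown mechanism.

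I'll take the cured membranes from dry vacuum storage straight into corrosive 1 M NaOH for 12 hours at room temperature. Afterwards I'll wash with medium until its pH no longer shifts.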